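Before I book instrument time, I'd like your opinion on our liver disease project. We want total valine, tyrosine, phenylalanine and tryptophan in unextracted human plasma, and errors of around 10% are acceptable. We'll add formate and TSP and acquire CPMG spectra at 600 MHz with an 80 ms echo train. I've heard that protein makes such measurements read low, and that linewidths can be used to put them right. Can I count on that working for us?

Yes, for resolved peaks. With your sample type and settings, the correction gives values within about 10% of totals. You do need it, because protein interaction both widens and diminishes the signals. Losses of up to 30% are ordinary, and phenylalanine can be down by a third.

Acquire well-shimmed standards of your targets and formate without protein, keeping the other conditions identical. In every patient spectrum, measure each target's full width at half maximum in Hz. Remove its standard width, then remove the shim difference, which is patient formate width minus standard formate width. Multiply what is left by 0.567 and add 0.9984. That gives the factor by which to multiply the visible concentration. The relationship holds up to factors of about 2.5 in albumin solutions. You can use formate to set the concentration scale as well, but avoid TSP, whose signal albumin depletes.

Tryptophan binds strongly and may leave no peak to measure. Book the time, correct the other three wherever they are resolved, and arrange a separate assay for tryptophan and anything heavily overlapped.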